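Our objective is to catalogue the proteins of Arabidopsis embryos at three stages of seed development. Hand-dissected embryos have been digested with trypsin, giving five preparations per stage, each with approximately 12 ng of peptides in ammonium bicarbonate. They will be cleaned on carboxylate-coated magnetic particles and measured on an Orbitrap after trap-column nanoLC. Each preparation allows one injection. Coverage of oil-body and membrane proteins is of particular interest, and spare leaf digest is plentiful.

Spike polyethylene glycol (PEG) into the embryo digests ahead of clean-up. The provisional dose is 0.1%, obtained from 14.25 µL digest plus 0.75 µL of a 2% solution in water of PEG 200, 400, 600, 3000, 4000 and 8000 in equal shares. Only then add 6 µL of particles (50 µg/µL) and 399 µL acetonitrile, and complete the normal washes and elutions.

Left unprotected, some of the 12 ng will be lost, probably by sticking to surfaces. PEG can turn that deficit into a net gain, and it favours the hydrophobic, late-eluting peptides relevant to this catalogue. Do not replace it with SDS. The tolerance for 5% SDS at 250 ng does not extend to samples this small, where 1% would forfeit around three identifications in four and 0.1% would offer little.

The best PEG dose remains uncertain. Before committing embryos, test triplicate 12 ng portions of clean leaf digest at 0, 0.01 and 0.1%, alongside portions injected directly. Adopt 0.01% if it matches 0.1% in identifications and late-gradient intensity.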